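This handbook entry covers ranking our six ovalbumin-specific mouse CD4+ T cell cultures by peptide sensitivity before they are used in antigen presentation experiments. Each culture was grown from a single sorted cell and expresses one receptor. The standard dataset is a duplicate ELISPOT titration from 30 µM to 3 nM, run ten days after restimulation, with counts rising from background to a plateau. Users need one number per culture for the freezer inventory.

1. Establish what each culture contains, because that determines the readout. In a polyclonal line, a few sensitive clones can respond at very low doses while hardly shifting the EC50, which calls for dilution to about 10 pM and comparison of the last positive doses. These cultures are clones, so there is no minority with a different receptor to overlook. The ordinary EC50 is appropriate.

2. Keep the existing dose range. It captures both baseline and plateau, which the fit needs to locate the midpoint.

3. Subtract the mean no-peptide count and fit spots = top × C^h/(C^h + EC50^h), where C is peptide concentration and h is the slope. Give each culture its own top, so that a larger response is not mistaken for greater sensitivity.

4. Plot the fit over the counts to catch dilution errors or overcrowded wells.

5. Rank by EC50, with the lowest value marking the most sensitive clone, and enter it with its confidence interval. Rerun close pairs on another day, since assay variation can reverse their order.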